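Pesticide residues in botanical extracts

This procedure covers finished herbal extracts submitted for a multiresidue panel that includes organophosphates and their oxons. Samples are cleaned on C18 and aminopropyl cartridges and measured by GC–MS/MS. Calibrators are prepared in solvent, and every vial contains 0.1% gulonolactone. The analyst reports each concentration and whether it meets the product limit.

Paraoxon-methyl and fenchlorphos oxon can read about half their true level here, although oxons are expected to read high. Gulonolactone combined with matrix may cause this suppression while helping other analytes. The evidence is narrow, so check each product.

1. Prepare solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) at equivalent levels bracketing the limit. Ion ratios and precision alone will miss the bias.
2. Run triplicates with and without gulonolactone, because its effect differs between analytes.
3. Subtract unspiked responses and locate any loss. Low B/A implicates calibration or protectant, whereas low C/B implicates preparation.
4. Require C/A of 70–120% and RSD of at most 20%. Revalidate every analyte after changing the protectant, since helping one can harm another.
5. For failures, try protectant-free injection, matrix-matched calibration or standard addition. Prove the remedy with an independent spike at the limit.
6. Until then, report failing analytes as not quantifiable. Without your own recovery data, provisionally double uncompensated readings of these two oxons only. Hold and requantify lots reading above roughly half the limit, because they may exceed it.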